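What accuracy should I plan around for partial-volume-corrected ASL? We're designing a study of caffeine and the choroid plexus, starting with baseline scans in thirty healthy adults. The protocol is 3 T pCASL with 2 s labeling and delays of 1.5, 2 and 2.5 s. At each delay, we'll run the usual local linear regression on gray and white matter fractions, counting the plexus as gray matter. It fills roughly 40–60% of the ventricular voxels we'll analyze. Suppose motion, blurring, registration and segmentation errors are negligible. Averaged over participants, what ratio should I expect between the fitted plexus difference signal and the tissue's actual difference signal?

With perfect geometry, should the ratio be one? Only if the regression includes every source of signal. A gray and white matter model assigns zero difference signal to CSF. About half of each voxel here is CSF, so that assumption matters.

Is the zero believable next to the plexus? I doubt it. The label is water, and water crosses the plexus epithelium readily. Once in CSF, it relaxes with a T1 of about four seconds, much more slowly than in blood or tissue. Two seconds of labeling plus these delays gives it time to cross and accumulate.

Where does that signal go in the fit? It has no term of its own, so it is mostly credited to the plexus. The ratio is roughly one plus the CSF to plexus volume ratio times their signal ratio per unit volume. At half filling, the volumes cancel. Nearby CSF carrying a quarter of the plexus signal would give 1.25, and half would give 1.5.

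Could something offset this? Neighboring gray matter in the kernel could pull the estimate toward its own value, but kernels centered in the ventricle should be dominated by plexus. Transit delay changes the true signal too, so it does not itself bias this ratio. Averaging thirty people reduces noise and leaves the bias intact.

I would plan around overestimation, with a working ratio near 1.5 and probably more bias at the longest delay. I am fairly confident of the direction. The size is a rough judgment, since it depends on the local CSF signal, and 1.2 or 1.8 would not surprise me.

I would add a CSF term to the regression and check it with a long echo time ASL scan in a few participants. Otherwise, a caffeine effect on water exchange could be read as a change in plexus perfusion.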